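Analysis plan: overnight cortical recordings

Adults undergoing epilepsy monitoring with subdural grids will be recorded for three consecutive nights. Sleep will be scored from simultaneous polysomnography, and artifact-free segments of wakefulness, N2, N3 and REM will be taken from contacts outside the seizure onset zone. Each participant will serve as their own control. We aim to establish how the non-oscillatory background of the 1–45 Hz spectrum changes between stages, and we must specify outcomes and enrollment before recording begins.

**Outcomes.** The primary outcome will be knee frequency, k^(1/χ), from the model log10 P(f) = b − log10(k + f^χ), where b is the offset. We expect it to be highest in wakefulness and much lower in N3 than in N2 or REM. The exponent χ is secondary because, although higher in wakefulness, it should be nearly equal across the sleep stages. Straight-line slopes partly reflect where the spectrum bends, so neither their broadband ordering (N3 steepest) nor their 30–45 Hz ordering (often REM steepest) predicts χ.

**Enrollment.** We will power on knee frequency, converting Cliff's δ by d = √2·Φ⁻¹((δ+1)/2), assuming normality and equal variances. The N3 contrasts may approach d = 2 across regions, but the evidence is exploratory, and we will assume considerably less across patients. A difference between REM and N2 is uncertain.

**Procedure.**

1. We will compute Welch spectra with 15-second windows and inspect each stage for a bend on log-log axes.
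2. We will fit the knee model and the fixed model (k = 0), allowing up to eight peaks, 1–12 Hz wide.
3. Within stages, we will prefer the lower BIC = N·ln(MSE) + p·ln(N). Here N counts frequency bins, MSE is mean squared error, and p is three per peak plus two (fixed) or three (knee). R² is unsuitable because spurious peaks can absorb the bend.
4. We will flag knees outside 1–45 Hz, summarize contacts and nights within participants, and test paired stage contrasts. Exponent similarity will be tested against an equivalence margin registered beforehand.
5. We will fit a line from 1 Hz to the knee to check whether the assumed plateau tilts differently by stage.

**Reporting.** Knee frequency will accompany both exponents. A rising fixed exponent with a falling knee and level χ will be described as a knee shift, without inferring altered excitation-inhibition balance.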